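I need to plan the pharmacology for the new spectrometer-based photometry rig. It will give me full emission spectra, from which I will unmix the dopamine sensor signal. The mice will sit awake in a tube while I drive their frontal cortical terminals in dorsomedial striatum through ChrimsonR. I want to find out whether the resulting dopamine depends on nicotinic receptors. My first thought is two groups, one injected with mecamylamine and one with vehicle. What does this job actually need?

The detector is new, but the animal, input and region are the ones in which injection gives a doubtful negative. Half an hour after 10 mg/kg i.p., frontally evoked dopamine is essentially unchanged, whereas infusing at the recording site removes around 60%. My two groups would look alike, and I would call the response non-nicotinic, probably wrongly. Cleaner unmixing cannot fix that.

A visual control would not rescue me either. The injection more than halves visually evoked dopamine while sparing the response I care about.

Perhaps strong optogenetic drive overcomes a partial systemic block, but the cause is unsettled, and dose, delay and handling all change along with route. I should therefore copy the whole infusion procedure.

First, I need optofluid cannulas, so that light delivery, recording and drug share one site. That has to be settled before surgery.

Second, I will take 7.5 minutes of baseline, with one stimulus every 30 seconds. Stimuli will be one, three or ten 10 ms pulses at 625 nm and 5.5 mW, with 20 Hz for the trains.

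Third, I will start the pump at 0.06 µL/min with mecamylamine at 2 µg/µL, allow about 10 minutes of flow, and repeat the recording.

Fourth, each mouse will have a matching saline session, which replaces my separate vehicle group. I will express each unmixed response as a fraction of its baseline and compare sessions within mice. Under drug I expect about 0.4 at every pulse count.

Fifth, I will try local DHβE, which is chemically unrelated. If both blockers outdo saline, that points to nicotinic receptors. If only mecamylamine does, off-target action stays possible. Should infusion spare my response but reduce a visual one, I will know the drug arrived, without knowing that the block was complete.

I am dropping the two-group design and ordering the cannulas.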